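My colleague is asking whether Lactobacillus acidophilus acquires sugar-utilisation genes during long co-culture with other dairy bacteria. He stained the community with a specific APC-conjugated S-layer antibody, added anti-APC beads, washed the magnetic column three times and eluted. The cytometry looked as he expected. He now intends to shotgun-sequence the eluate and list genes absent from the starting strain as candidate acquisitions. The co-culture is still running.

He should repeat the isolation before making that list. Other dairy species may cling to the target through every column wash, and their genes would then look like acquisitions. Antibody specificity cannot prevent this, and the cytometer scores a mixed clump as one positive event.

Once antibody and beads are bound, he should wash in separation buffer at 13,000 × g for 5 minutes and remove all the liquid, as any serum inhibits trypsin. The essential addition is a 15-minute incubation at 37 °C in about 500 µL of 0.25% trypsin-EDTA. It can loosen clinging cells while the target stays fluorescent and magnetic. He can then load a conditioned column, wash three times and elute off the magnet.

The treatment has little validation beyond one strain and antibody. He should therefore process an undigested portion alongside, compare eluates and flow-throughs, and digest more briefly if recovery suffers. Plating and sequencing should confirm species purity, and any candidate gene should be verified in a colony-purified isolate.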